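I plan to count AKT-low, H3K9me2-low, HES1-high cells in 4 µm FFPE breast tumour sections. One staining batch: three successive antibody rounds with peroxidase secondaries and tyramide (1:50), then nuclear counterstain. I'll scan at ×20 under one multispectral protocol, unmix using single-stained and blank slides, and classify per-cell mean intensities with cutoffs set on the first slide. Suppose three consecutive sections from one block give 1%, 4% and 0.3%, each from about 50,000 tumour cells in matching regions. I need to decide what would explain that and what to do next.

The cutoffs come from one slide and are applied unchanged to tyramide signals on the others. Tyramide deposition is enzymatic, so small differences in section thickness, reagent coverage and timing change brightness even within a batch. Unmixing does not correct this.

Could that produce a 13-fold spread? It could, because a rare class defined by three cutoffs compounds modest shifts. Treating the markers as independent for a rough estimate, 22% passing each cutoff gives 1% overall, 34% gives 4%, and 14% gives 0.3%. Counting error on about 500, 2,000 and 150 cells is under a tenth of each count, and matching regions 4 µm apart should be biologically very similar. Staining variation is much the likeliest explanation.

Next, overlay each marker's tumour-cell histograms across the slides and look for shifts of the whole distribution. Reclassify using within-slide percentiles or normalisation to reference cells, and check that the counts and locations converge. Percentiles can hide real differences between tumours, so include control tissue on future slides. None of the three current percentages should be reported as the true frequency.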